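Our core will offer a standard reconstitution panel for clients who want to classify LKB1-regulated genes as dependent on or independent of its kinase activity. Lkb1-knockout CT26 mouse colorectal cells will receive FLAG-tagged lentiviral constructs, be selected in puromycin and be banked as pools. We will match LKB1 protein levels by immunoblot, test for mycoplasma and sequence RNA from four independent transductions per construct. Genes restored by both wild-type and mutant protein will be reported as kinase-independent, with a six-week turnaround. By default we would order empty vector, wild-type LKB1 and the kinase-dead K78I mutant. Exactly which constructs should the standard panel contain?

I am calling a gene kinase-independent whenever the mutant restores it, so everything rests on the mutant having no meaningful activity in these cells. Empty vector accounts for transduction and puromycin, four independent pools cover integration effects, and matched protein levels exclude a simple dosage difference. The FLAG tag is shared. None of that tests whether K78I is dead.

K78I removes the lysine that positions the ATP phosphates. It is a conventional choice, but substitutions at this lysine can leave residual activity in kinases, and I recall indications of partial function for LKB1 K78I, though not firmly enough to put a number on it. Lentiviral expression may well exceed the endogenous level, and LKB1 acts by switching on other kinases, including AMPK and the SIKs. A small fraction of normal activity, amplified downstream over weeks of culture, could restore the most sensitive genes. All four replicates would agree, and I would report strongly kinase-dependent targets as independent. Even a convincing loss of rescue for other genes would not expose the error, because they might simply need more activity.

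A mutation that disables catalysis differently would address this. D194A removes the aspartate that coordinates magnesium, and I expect it to be the more complete null. I could simply substitute it, but any single mutant might also disturb conformation or binding to STRAD and MO25, making a scaffolding function look kinase-dependent. Keeping both lets me see disagreement. The cost is sixteen libraries instead of twelve, processed in parallel within the same six weeks.

I will order four constructs: empty vector, wild-type LKB1, K78I and D194A, with identical backbones and matching tags. I will call a gene kinase-independent only if wild type and both mutants restore it, and report discordant genes as unresolved. Before banking, I will check that SIK-dependent CRTC2 phosphorylation stays at the empty-vector level in the mutant pools, since CaMKK2 makes phospho-AMPK a less clean test. With K78I alone, the risk of false independence calls is too substantial for a standard service.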